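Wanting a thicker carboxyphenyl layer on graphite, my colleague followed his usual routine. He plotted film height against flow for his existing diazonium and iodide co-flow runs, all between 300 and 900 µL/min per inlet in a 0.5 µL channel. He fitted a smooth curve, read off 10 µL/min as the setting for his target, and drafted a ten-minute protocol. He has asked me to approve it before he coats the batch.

I would hold the batch. His curve cannot turn over, whereas thickness in this chemistry can peak and fall back to a monolayer, apparently because lingering iodine byproduct consumes the aryl radicals. His setting gives 1.5 seconds of residence, where the prediction could be two- to threefold too high.

He should measure equal-duration films at 25, 75 and 225 µL/min per inlet, bracketing a provisional optimum of 0.2 seconds, and lengthen the run at the winning flow. If he cannot spare the graphite, he should keep his best measured flow and coat for longer.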